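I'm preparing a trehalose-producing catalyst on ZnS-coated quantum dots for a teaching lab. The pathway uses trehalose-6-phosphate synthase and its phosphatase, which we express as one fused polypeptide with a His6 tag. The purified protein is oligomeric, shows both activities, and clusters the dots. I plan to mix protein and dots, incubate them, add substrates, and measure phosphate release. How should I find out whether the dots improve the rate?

Compare the fusion with and without dots at exactly the same protein concentration, using the single mixing step you propose.

Loading sequence becomes a concern when separate tagged enzymes cross-link particles, because rapid, tight attachment probably fixes their neighbors. There, adding them in pathway order about 10 minutes apart can outperform premixing, although findings vary between labs and need a local check. Your two activities are on one chain and necessarily arrive together. You have no enzyme order to choose.

Combine buffer, dots and protein, mix gently, and incubate the dot-free sample for just as long. Start both with UDP-glucose, glucose-6-phosphate and magnesium. Run triplicates without shaking, and collect several early time points so that you can fit the linear portion.

Include a blank without protein, and make phosphate standards with dots present in case they affect the readout. Then try a few dot concentrations at constant protein. If the rate rises, report it as an improvement on the particles, since binding alone can speed up an enzyme.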